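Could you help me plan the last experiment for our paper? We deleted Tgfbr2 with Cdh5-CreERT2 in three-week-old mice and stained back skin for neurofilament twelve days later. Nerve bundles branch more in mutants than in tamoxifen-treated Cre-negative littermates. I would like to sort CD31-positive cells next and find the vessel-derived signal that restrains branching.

First establish which cells are responsible. Perineurial cells, which wrap nerve bundles, express VE-cadherin and are also recombined by this driver. Receptor loss in them can alter branching, and your CD31 sort would discard them.

Sort on a Cre reporter instead, and check whether Krt19-positive, Pecam1-negative cells express Tgfbr2 and lose it. Then delete it with Krt19-CreERT, which spares skin vessels, and compare labeled nerves with those of reporter-bearing controls. Extra branching supports a perineurial role, but sparse deletion makes a negative result inconclusive. Write "Cdh5-expressing cells" for now, since an endothelial claim needs a driver verified to spare perineurium.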